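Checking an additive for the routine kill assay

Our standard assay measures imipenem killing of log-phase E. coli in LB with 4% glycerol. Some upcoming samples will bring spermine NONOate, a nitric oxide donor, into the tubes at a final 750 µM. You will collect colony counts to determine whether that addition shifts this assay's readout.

Rich broth can conceal NO protection that is strong in minimal glucose medium, which matters when asking whether NO can protect a strain at all. This check concerns only our LB assay, so LB suffices.

1. Run untreated, donor, imipenem and combined tubes to isolate the donor's effect.
2. Include 50 µM CCCP with and without imipenem to confirm that protection is detectable.
3. Compare surviving fractions at 2.5 hours, and verify NO delivery so that a negative is meaningful.
4. If the controls work and killing is unchanged, record no effect at this dose in LB with glycerol, and proceed.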